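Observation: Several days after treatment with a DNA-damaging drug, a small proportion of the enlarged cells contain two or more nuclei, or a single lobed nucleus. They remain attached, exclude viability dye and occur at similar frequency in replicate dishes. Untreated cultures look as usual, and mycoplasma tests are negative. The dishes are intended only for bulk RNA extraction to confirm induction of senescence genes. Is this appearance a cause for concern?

No, this is an expected response to DNA damage. Some cells slip out of mitosis or fail cytokinesis, leaving them enlarged with multiple or lobed nuclei, and they often become senescent themselves. A small, reproducible, viable fraction with normal controls is no reason to change the treatment or remove those cells, so go ahead with the extraction.

A few things will help the harvest:

- Take a few phase contrast pictures for your records, rinse off floating cells with PBS, and lyse directly in the dish, since large, flat cells can be hard to trypsinize.
- Harvest untreated controls while subconfluent, around 70%, because contact inhibition narrows the difference in proliferation genes. Feed both groups at the same interval before lysis.
- Look for CDKN1A, IL6 and CXCL8 rising, with LMNB1 and MKI67 falling. CDKN2A often rises late and is deleted or silenced in many cancer lines.
- Use equal RNA input and two reference genes that you've checked are stable, as ACTB and GAPDH can shift in enlarged cells.

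If p21 is up but the secretory genes are weak, the harvest may simply be early, since they often take 7 to 10 days to develop. Keeping a spare dish for that later point could save you a repeat.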